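Can preparing a sample remove the very thing you want? Macrophages perch on the inner surfaces of the embryonic mouse brain with nothing surrounding them. Processing and staining sections dislodges them, giving falsely low counts unless agarose holds them down. Anything so tenuously attached is at risk when solutions are changed.

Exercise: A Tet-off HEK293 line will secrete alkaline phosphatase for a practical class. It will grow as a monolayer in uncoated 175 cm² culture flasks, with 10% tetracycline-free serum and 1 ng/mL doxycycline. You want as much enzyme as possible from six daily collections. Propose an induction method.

Solution: The liquid must be replaced above a weakly gripping sheet, and each added exchange strains that grip. Like the macrophages, these cells could be lost in handling, and the shortfall mistaken for weak expression. Embedding would hinder collection, so reduce the handling instead.

Adherent Tet-off 293T lentivector producers grown at this dose are best induced without rinsing. Medium changes suffice, while washes tend to make cumulative yield lower and more variable, probably by disturbing the cells. For the enzyme line, this is only a suspicion. Drain gently, slowly add 35 mL of warm, drug-free medium, replace it at 24 hours and collect from 48. Compare three such flasks with three rinsed ones, counting detached cells, and keep the rinse-free method if its total enzyme yield is at least as high.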